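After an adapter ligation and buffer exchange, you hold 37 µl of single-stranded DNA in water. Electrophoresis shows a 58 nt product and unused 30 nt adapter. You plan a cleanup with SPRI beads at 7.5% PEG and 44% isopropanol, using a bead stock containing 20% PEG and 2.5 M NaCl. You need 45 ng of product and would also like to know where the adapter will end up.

Question 1: Will this much alcohol put both strands on the beads?

Answer: No. Binding falls sharply as strands shorten. Half recovery needs about 39% isopropanol for 58 nt but about 53% for 30 nt. At 44%, expect roughly nine-tenths of the product and a twentieth of the adapter. Guessing that half the adapter binds would be about tenfold too high.

Question 2: What should go into the tube?

Answer: Total volume is the sample volume divided by (0.625 minus the isopropanol fraction), so 37/0.185 = 200 µl. Beads make up 37.5%, or 75 µl, and pure isopropanol makes up 88 µl. Start with at least 45/0.9 = 50 ng of product. Bead formulations may differ, so measure each strand's recovery by fluorometry at 41%, 44% and 47%, then check the mixture on a gel.

Question 3: Can the adapter be saved?

Answer: Partly. Bring the supernatant to 54.5% with another 98 µl of beads and 164 µl of isopropanol. Somewhat over half should bind, along with leftover product.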